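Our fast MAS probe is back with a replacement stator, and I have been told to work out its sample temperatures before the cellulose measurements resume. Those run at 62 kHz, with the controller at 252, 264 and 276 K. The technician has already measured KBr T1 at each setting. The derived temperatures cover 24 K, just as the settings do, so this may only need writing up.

That matching 24 K is tempting, but it only reassures me if the rotor's excess heat is constant, which I don't know. With T1 so weakly sensitive near ambient, the real interval could be about two thirds as wide. The bromine shift might also put the rotor 10 K or so away. This doesn't happen in every lab, so I have to measure it here.

I'll start with KBr turning slowly at a known temperature to fix δ_ref and T_ref. Then I'll go to 62 kHz with the cellulose gas flows and take both T1 and shift at each setting. Once field drift is removed, the shift yields T = T_ref − (δ − δ_ref)/0.025, in kelvin and ppm.

KBr cannot referee itself, so a sealed rotor of neat methanol goes through the same sequence. The ppm gap Δ between its peaks is insensitive to drift and yields T = 409.0 − 36.54Δ − 21.85Δ², up to about 330 K.

I'll tabulate absolute values and intervals separately. Methanol becomes our scale if another interval backs it within 1–2 K, and I won't blend in a dissenting reading. If nothing agrees, our cellulose slopes must be quoted as a range across the scales.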